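Sequencing the bacteria in fish-tank water is meant to reveal disturbance by antibiotics. It can work at the end of exposure, but soon after dosing stops the water may resemble untreated water, possibly because exchange removes drugs and suspended bacteria. The fish's skin communities, meanwhile, can remain altered.

Geneticists face a similar difficulty after deleting a gene needed by mouse sperm precursors. The deficient cells die, leaving a depleted tissue whose survivors mostly escaped deletion. In each case, a lasting consequence outlives the evidence that the investigator hoped to measure.

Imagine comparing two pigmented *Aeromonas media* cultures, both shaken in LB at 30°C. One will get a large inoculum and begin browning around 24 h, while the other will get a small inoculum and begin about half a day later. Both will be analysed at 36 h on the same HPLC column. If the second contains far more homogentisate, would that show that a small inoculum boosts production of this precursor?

A single reading of a passing signal confuses how large it was with how long ago it occurred. Brown pigment is the lasting consequence here, like the altered skin or depleted tissue. Free homogentisate is the perishable evidence, probably consumed by oxidation and polymerization. The first culture would be measured after its peak and the second near its own, so equal producers could look very different. The conclusion would not follow.

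Unlike the fish tanks, these flasks offer no end of dosing to schedule around, but their colour supplies a cue. In *A. media* that darkens from 24 to 72 h, homogentisate is highest at first browning and very low just 12 h before or after.

Sample each culture when its own colour first appears, and bracket that point at intervals of 12 h or less. Remove the cells, add 100 µL of glacial acetic acid per mL, spin again, and hold at −20°C. Then run the samples together and compare the curves, aligned at the onset of browning.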